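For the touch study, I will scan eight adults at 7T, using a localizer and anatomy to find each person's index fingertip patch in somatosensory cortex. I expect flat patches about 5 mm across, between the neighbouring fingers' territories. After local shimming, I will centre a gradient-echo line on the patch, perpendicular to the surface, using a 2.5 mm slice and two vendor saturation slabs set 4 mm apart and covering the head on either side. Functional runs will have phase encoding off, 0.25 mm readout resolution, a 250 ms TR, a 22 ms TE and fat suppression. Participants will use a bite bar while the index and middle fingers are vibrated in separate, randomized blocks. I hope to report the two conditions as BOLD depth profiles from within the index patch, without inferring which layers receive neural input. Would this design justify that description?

Cortex here is only about 2 mm thick, so my profile will span roughly eight samples. A flat patch and a perpendicular line limit the mixing of depths, the bite bar limits motion, and fat suppression deals with displaced scalp signal. Draining veins will weight the response towards the surface, but that is part of a BOLD profile, and I am making no claim about neural input.

The words "from within the index patch" demand more. With phase encoding off, everything excited at a given readout position adds into one sample, across the whole width of the head. Only the saturation slabs confine my measurement to 4 mm. How much could they leave behind? If the slice crosses 140 mm of tissue, there is 34 times as much outside the gap as inside. Even 97% suppression would leave comparable amounts of each. Coil weighting and phase cancellation may help, but uneven transmit fields at 7T make uniformly good saturation unlikely. Thick slabs also tend to have soft edges, and I have only half a millimetre to spare on each side.

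Inactive outside tissue would mainly distort the baseline and hence percent signal change. The neighbouring finger territory is more troubling, because I deliberately activate it. If it lies under a slab's edge, its strong response will enter my line at whatever depths share its readout positions. I could obtain a convincing middle finger profile even if the index patch never responded to that finger. Randomization cannot remove this, and it could recur in all eight people.

I therefore cannot yet justify the description. I am confident there will be leakage, though unsure of its size. I will pilot with the slice's thin dimension along the row of finger territories, and acquire a phase-encoded image with identical saturation to measure outside contributions at each depth. I will attribute the profiles to the index patch only where that leakage is too small to explain the responses.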